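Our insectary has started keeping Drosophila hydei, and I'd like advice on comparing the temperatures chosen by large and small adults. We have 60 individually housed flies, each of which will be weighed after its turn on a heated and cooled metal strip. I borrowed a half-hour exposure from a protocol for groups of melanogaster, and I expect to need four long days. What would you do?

I'd aim for a single reading, taken where the fly rests after three minutes. Solitary melanogaster settle about that fast, making longer waits or tracking largely redundant. All-day testing could also blur your size comparison, since preference can rise with the hour.

Don't assume hydei matches, because even the melanogaster evidence is slim. Compare 3, 10 and 20 minutes with roughly a dozen spare adults each, and adopt three unless the drift rivals your expected effect.

Allowing one minute for handling, you could then test 30 flies, with sizes interleaved, in the same two hours on two afternoons.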